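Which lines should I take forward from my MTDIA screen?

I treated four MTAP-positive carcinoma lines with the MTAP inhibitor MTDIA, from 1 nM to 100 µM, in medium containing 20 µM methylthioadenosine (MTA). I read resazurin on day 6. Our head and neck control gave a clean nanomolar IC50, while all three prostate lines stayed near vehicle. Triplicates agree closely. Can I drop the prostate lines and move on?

Best answer: Keep all three. A line that is flat on day 6 can have a nanomolar IC50 by day 12, and the estimate can fall a thousandfold along the way. Your control shows that the compound works, but it cannot tell you how much exposure another line needs. Slow responders may initially compensate by making more MTAP, although that link is only correlative.

Rerun for at least 12 days, crossing your dilution series with 0, 10 and 20 µM MTA and including inhibitor-free wells at each level. Without added MTA, even sensitive cells can look resistant. Replace medium and both compounds every 48 hours. On days 4, 8 and 12, count viable cells in an aliquot, moving the remainder into larger vessels so that controls keep growing.

Correct for removed cells, then divide each treated count by its matching MTA-only count. The dose giving 0.5 is the absolute IC50, which you should report with its day and MTA concentration. Evidence for this timing is limited, so continue if your values are still falling. Drop only lines that stay flat throughout.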